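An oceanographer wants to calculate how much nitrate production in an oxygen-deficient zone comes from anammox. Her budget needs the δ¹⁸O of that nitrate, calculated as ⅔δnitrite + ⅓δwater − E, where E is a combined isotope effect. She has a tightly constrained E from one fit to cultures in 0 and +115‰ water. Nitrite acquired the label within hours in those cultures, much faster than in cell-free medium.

1. Why might her budget be wrong?

Rapid nitrite–water exchange, if imperfectly modelled, can make fitted E depend on the label. Fitting two extremes together hides this bias, which then enters her anammox share.

2. What should she do first?

She should fit triplicate bottles at four graded waters individually, plot every parameter, including E, against water δ¹⁸O, and pool only without trends.

3. What if E keeps drifting?

She should favour the near-natural estimate, itself not proven unbiased, and recalculate the budget across the entire range to show model uncertainty.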